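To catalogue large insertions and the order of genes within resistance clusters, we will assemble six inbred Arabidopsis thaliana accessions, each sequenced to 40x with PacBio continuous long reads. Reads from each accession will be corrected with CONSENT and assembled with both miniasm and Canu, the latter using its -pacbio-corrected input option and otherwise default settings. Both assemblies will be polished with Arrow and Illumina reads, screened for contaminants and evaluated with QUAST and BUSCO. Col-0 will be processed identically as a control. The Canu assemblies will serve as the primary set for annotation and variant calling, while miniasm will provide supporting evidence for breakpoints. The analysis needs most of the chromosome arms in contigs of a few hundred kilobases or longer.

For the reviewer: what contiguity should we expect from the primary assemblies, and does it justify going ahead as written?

Inbred Arabidopsis at 40x is a favourable assembly problem. The genome is small, heterozygosity should rarely split contigs, and the worst repeats lie outside the arms that this analysis needs. With reasonable read lengths, the data should support arm contigs of a megabase or more.

My concern is the handover from CONSENT to Canu. The -pacbio-corrected option skips Canu's correction and also sends the reads into stages that assume the accuracy Canu's own correction would have delivered. By default, overlaps may differ by about 4.5 percent. Both reads contribute errors, so each needs to be roughly 98 percent accurate. CONSENT may achieve that, but if it leaves stretches with 3 or 4 percent error, true overlaps will be rejected and reads trimmed or discarded. Contigs could then shrink to tens of kilobases, with parts of the arms missing. Miniasm tolerates noisy reads, so the supporting assemblies could prove better than the primary ones.

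Arrow and Illumina polishing would not rescue this, because they improve bases without joining contigs. Col-0 and QUAST would expose it, but the proposal makes Canu primary whatever they show.

CONSENT can also make similar sequences more alike. When reads from neighbouring resistance genes enter the same consensus, the differences that establish copy number and order may be erased. Any self-correction carries some of this risk, but here both assemblers inherit the same altered reads. They could therefore agree on a wrong breakpoint in precisely the clusters of interest.

I would not count on the required contiguity as written. I am confident about how it could fail, though unsure whether it will, since the accuracy of the corrected reads has not been measured. There is little reason to accept that uncertainty in the primary set.

I recommend proceeding with one change, which is to give Canu the raw reads and let it correct them, keeping CONSENT for miniasm. This costs computing time but no further sequencing, and makes the supporting evidence more independent. I would then be fairly confident that most of the arms will comfortably exceed a few hundred kilobases per contig.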